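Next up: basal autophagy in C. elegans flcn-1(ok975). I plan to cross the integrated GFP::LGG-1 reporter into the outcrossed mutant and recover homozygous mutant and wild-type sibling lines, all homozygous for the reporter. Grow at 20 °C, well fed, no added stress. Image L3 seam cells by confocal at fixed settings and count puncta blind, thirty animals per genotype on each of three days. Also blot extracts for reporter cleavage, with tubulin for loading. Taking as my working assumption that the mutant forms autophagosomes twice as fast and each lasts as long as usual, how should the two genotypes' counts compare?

GFP::LGG-1 begins as diffuse cytosolic protein, becomes lipidated onto forming autophagosomes and appears as puncta. Outer-membrane reporter is then recycled, while the inner pool reaches lysosomes, where acid quenches GFP and proteolysis releases a relatively resistant GFP fragment. The count therefore mainly captures structures between formation and acidification. At steady state, their number equals formation rate multiplied by visible lifetime.

Unequal reporter expression could distort this by creating aggregates or changing which puncta clear the detection threshold. However, both sibling lines are homozygous for the same integrated array, which matches copy number and insertion site. The mutation could still raise transcription from an lgg-1 promoter, but a modest increase would mainly brighten existing structures. It would take substantial aggregation or many borderline puncta to erase or greatly inflate a twofold difference. Diffuse seam-cell fluorescence and total reporter on the blot would reveal a large mismatch.

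Puncta could also be lost at counting if they overlap or the reporter pool runs short. Neither is likely in well-fed L3 seam cells, where basal puncta are sparse and diffuse reporter is plentiful.

Under the stated assumption, the mutant should average about twice as many puncta per seam cell as its wild-type siblings. The blot should show more free GFP relative to full-length reporter, though not necessarily twice as much, because it pools all expressing tissues and also depends on how long the fragment survives.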